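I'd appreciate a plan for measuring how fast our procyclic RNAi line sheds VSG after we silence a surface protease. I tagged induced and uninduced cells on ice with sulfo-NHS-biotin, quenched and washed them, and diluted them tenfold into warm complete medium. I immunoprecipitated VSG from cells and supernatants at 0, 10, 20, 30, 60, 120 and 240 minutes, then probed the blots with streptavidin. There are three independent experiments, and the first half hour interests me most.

An ordinary decay analysis, anchored at time zero, suits this experiment. Early points can mislead when such cells are pulsed with radioactive amino acids, because some lines keep building label into new protein after dilution. Those chases need cycloheximide. Your tag, however, was attached chemically, and the reagent was quenched and washed away. VSG made during the incubation carries no biotin and is invisible to streptavidin, so there is no reason to block translation.

First, confirm that your exposures are within the linear range, and subtract background. Next, express cell-associated full-length VSG as a fraction of its starting signal, including the whole first half hour. Fit that fraction to exp(−kt), inspect the fit, and calculate the shedding half-time as ln(2)/k. Compare conditions using the three experiments as replicates, with confidence intervals.

Check that tagged fragment appears in the supernatant as the cellular band fades, since unexplained loss could reflect degradation or poor recovery. Treat any half-time beyond 240 minutes as approximate. Your result describes release of VSG that was already on the surface.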